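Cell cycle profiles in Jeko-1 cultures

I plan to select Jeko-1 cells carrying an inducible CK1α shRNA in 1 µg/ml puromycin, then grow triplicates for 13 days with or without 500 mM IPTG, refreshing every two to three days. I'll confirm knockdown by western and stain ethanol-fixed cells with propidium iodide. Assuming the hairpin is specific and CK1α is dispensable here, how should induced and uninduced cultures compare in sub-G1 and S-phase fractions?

Let's start with what differs between our flasks. Both arms carry the construct and have survived puromycin, so induction adds only the hairpin and IPTG. If the hairpin is specific and CK1α is dispensable, we are left asking what IPTG does by itself.

Could thirteen days of exposure kill cells or slow their cycle? At the usual concentrations, up to roughly 1 mM, that is unlikely. Mammalian cells do not appreciably metabolise IPTG and generally tolerate it well, and refreshing the medium restores the dose without stacking it up.

But we have written 500 mM. At about 238 g/mol, that is 119 g per litre, adding roughly 500 mOsm to a medium that starts near 290. Even allowing for some entry into cells, this is a severe osmotic shock, and we would expect a lymphoma line to shrink, arrest and largely die. A western showing less CK1α would not separate this from a knockdown effect. The figure looks very much like a unit slip for 500 µM, so we should check it before making up the medium.

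If we really use 500 mM, induced cultures should show much more sub-G1 material and a depleted S phase, probably with few intact cells left by day 13, regardless of CK1α. If we use 500 µM, as we should, we expect the two arms to look essentially alike, with similarly low sub-G1 and comparable S-phase fractions despite clear knockdown, provided we passage both to similar densities.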